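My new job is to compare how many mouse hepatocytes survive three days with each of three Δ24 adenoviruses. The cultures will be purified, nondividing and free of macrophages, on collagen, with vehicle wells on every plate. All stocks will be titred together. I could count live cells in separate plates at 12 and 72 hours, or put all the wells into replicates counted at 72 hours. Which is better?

Titres from different assays could skew the ranking, but these will be measured side by side. What gives me pause is relying on one endpoint for harm that might occur at different times. That fails when the evidence of early harm fades before anyone looks.

It can fade in an injected mouse. Enzymes released around 12 hours, probably following capsid-induced Kupffer cell death, may be cleared before any injury linked to viral expression at 48–72 hours. Labs report differing patterns, so in animals I would have to check both times.

My wells contain no Kupffer cells, and their readout cannot recover. A hepatocyte that dies early is not replaced, so it is still missing from the live count on day three. The final count includes early and late losses alike. I'll put all the wells into the 72-hour comparison and express survival relative to vehicle.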